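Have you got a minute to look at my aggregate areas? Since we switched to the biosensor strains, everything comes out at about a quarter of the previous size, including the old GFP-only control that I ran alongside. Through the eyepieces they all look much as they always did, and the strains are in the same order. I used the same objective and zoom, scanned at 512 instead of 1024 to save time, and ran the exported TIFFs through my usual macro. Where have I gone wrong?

Almost certainly it's the pixel calibration. At the same objective and zoom, a 512 scan has pixels twice as wide as a 1024 scan, so each aggregate covers a quarter as many. Your macro is probably reporting areas in pixels or applying the old scale. That fits the GFP control shrinking too, and you shouldn't need to repeat the experiment.

Here is how I'd fix it:

1. Open one old and one new raw file, using Bio-Formats if you're in Fiji, and check Image Properties. The field width in microns should match, with the pixel width doubled in the new file.

2. Check the exported TIFFs, since exporting often strips the calibration. If the units are pixels or inches, enter the correct pixel size for each batch or work from the raw files.

3. Look in the macro for a Set Scale line or fixed conversion factor, and have it read each image's calibration instead. Make sure Global is unticked, or one scale will override the rest.

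4. Adjust any settings defined in pixels. For the 512 images, divide area cutoffs by four and halve the blur and background subtraction radii. Otherwise, your minimum size filter will discard small aggregates that it used to count.

5. Rerun the batch and look over a few outlines. The GFP control should return to its usual range.

For a quick confirmation, downsample a copy of an old TIFF to 512 and run it through the unchanged macro. You should see the same fourfold drop.

Multiplying the new areas by four is fine for a first look, but use the rerun for final numbers, because multiplication won't recover objects that were filtered out. If your smallest aggregates are now only a few pixels across, downsample the old images for a fair comparison and return to 1024 next time. Otherwise, keep the faster scan and have the macro record pixel size beside every result.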